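Dear colleague,

In some cultured fly cells, the clock proteins PER and TIM take about four hours to enter the nucleus, and often never finish. It looks like timekeeping, but part of the wait probably reflects a shortage of an import factor. That bottleneck could hide differences between protein variants.

E. coli K-12 has the opposite trouble. It makes no O-antigen surface sugar, so it seems an empty host for attaching foreign sugars to proteins. Yet its leftover O-antigen genes can keep most of the protein unmodified, possibly by competing for precursors.

Whether by lack or by surplus, the host limits what the experiment can show.

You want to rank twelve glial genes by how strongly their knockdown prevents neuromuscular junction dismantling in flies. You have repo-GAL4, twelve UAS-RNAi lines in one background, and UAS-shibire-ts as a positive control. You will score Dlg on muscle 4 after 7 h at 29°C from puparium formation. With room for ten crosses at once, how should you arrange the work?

Every knockdown will share one driver stock, as those experiments share a host. If that stock stalls dismantling, inert lines will look like hits, and real hits will crowd together near 100%, spoiling your ranking.

In fact, repo-GAL4 alone can arrest 50–70% of junctions under these conditions, although UAS-shibire alone looks nearly normal. Nobody knows why, so there is no factor to add or gene block to delete.

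Give driver × background a place in the first round, alongside the experimental and UAS-only crosses, even if some genes must wait. Test Gliotactin-GAL4 alone then too. Rank by arrest above the higher control, using your own measured baseline. If repo-GAL4's is high, backcross or change drivers before screening the rest.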